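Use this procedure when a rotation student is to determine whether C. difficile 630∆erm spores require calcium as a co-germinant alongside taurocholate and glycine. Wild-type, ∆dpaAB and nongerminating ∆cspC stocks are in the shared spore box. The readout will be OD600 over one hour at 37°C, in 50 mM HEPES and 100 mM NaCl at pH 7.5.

1. Choose ∆dpaAB spores, which have no calcium dipicolinate to release, and use ∆cspC to account for settling.
2. Supply 0.2% taurocholate and 50 mM glycine in ordinary buffer. Expect germination, with OD600 falling 10–15%.
3. Keep EGTA out of these wells. Inhibition starts at 2–10 µM, and because chelation affects all calcium-using processes, it cannot prove a co-germinant requirement.
4. Assess depletion separately. Titrate to the lowest largely blocking EGTA dose, then run no addition, EGTA, matching CaCl2, and both.
5. Report step 2 as "no added calcium," since the background remains.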